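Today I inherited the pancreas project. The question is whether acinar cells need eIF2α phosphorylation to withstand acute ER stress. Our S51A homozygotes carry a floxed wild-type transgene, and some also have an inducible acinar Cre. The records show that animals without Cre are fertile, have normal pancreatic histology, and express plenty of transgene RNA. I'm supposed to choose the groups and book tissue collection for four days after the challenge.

I should use Cre-negative heterozygous littermates with the transgene as controls, and regard the rescued homozygotes as possible partial mutants. Fertility and normal histology only show that the transgene meets everyday demand. Acute stress can require much more, and lots of RNA may add little protein to compete with the mutant form. If both homozygous groups become sick, I'll underestimate how much the pathway matters.

First I'll blot pancreas for total eIF2α and calculate R, the fold change over mice lacking the transgene. The wild-type share in homozygotes is roughly (R − 1)/R, so an R of 1.5 would mean one third, against a heterozygote's nominal half. That assumes unchanged mutant protein, and no safe threshold is known.

Next I'll pilot heterozygous and homozygous carriers, each with and without Cre, for all four days, with close monitoring and humane endpoints. Partial rescue may merely postpone damage, so the booking waits until I know when the weakest group declines. The evidence is limited and comes from liver. My homozygotes could still qualify as controls if their phosphorylation, CHOP induction, injury, and survival match the heterozygotes'.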